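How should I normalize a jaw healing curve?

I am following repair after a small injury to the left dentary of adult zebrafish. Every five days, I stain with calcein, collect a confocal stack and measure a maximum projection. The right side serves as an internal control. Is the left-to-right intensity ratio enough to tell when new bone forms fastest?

That ratio works only after you have removed the skin from both sides. Each half of the jaw bears a disc and a row of breeding tubercles, whose dead keratinized caps absorb calcein. A cluster can go dark within a day by shedding, then take 7–14 days to become stainable again. If that happens on your control side, the denominator falls and you see an apparent burst of healing.

Fortunately, you have stacks. Reslice each into orthogonal views and look for hollow cones at the surface, with the dentary deeper down. Trace the base of the epidermis, discard everything superficial to it, and only then project. Retrace it every time, since skin thickness varies, especially around a wound. An intensity threshold will not do this job, because both tissues can be bright.

Now recalculate (left bone − background) / (right bone − background), using matching landmarks. Plot the discarded surface signal too, and be suspicious if your curve follows or mirrors it. This correction rests on anatomical reasoning, so confirm the repair by histology at the end.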